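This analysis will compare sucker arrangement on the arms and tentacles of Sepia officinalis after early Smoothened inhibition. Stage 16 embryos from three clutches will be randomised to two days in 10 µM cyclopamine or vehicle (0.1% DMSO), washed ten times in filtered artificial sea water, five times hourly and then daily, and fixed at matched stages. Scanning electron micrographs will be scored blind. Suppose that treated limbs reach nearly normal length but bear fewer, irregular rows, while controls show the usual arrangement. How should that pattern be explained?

If your conclusion proved wrong despite clean vehicle controls, I would look first at the washout. Cyclopamine is lipophilic, and a large yolk could retain it through ten washes, which DMSO controls cannot reveal. Some carryover is plausible, but it would only prolong Smoothened inhibition. It would undermine a claim that those two days are the critical window, while leaving the link between Hedgehog and sucker arrangement intact.

The other thing the vehicle cannot show is toxicity from cyclopamine itself. Sucker rows emerge progressively, so a delayed or sick limb could look underpatterned. To explain your result, however, the damage would have to remove and disorder rows while largely sparing elongation, in embryos that still reach the same stage as controls. General toxicity should more readily give stunted limbs with immature but orderly suckers. Provided you stage by features outside the limbs, I think this is unlikely. A selective off-target action remains possible, but there is little reason to prefer it to the drug's known target.

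I would therefore explain the pattern as a requirement for Hedgehog signalling through Smoothened in organising the limb's anteroposterior axis, across which the sucker rows are laid out, with proximodistal outgrowth much less dependent on it. Inhibition probably narrows or mispatterns the sucker-forming field, leaving fewer, irregular rows. Compare arms and tentacular clubs with their respective controls, since their normal arrangements differ. Describe this as the consequence of inhibition beginning at stage 16, without claiming that Hedgehog directly specifies each sucker.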